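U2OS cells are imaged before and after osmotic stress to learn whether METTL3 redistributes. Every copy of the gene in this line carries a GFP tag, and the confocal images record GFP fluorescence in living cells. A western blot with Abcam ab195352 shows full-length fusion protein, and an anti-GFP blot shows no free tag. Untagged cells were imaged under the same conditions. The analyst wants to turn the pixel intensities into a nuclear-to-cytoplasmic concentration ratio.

In each compartment, mean intensity follows I = kC + B, where C is concentration, k is detection efficiency and B is background. The background-subtracted intensity ratio therefore equals the concentration ratio multiplied by k(nucleus) / k(cytoplasm).

Immunostaining with ab195352 makes cytoplasmic k very small, inflating the result. Here that antibody touched only the blot. The images come from GFP, which is detected comparably in both compartments, so k cancels.

Take backgrounds from the untagged cells and calculate (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background) as usual.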